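How can something substantial happen and leave so little trace in the total? I've been reading about trypanosomes, which turn isotope-labelled acetate into fatty acids without measurably raising the heavy carbon in their fatty acids overall. A big unlabelled reserve, partly acquired from serum, probably drowns out the new material.

Then there are walking honey bees, which can divide their time equally between green and ultraviolet lights while mostly heading for green first. Lingering in ultraviolet probably makes up the difference. In each case, things that behave differently have been added up before anyone looks at them.

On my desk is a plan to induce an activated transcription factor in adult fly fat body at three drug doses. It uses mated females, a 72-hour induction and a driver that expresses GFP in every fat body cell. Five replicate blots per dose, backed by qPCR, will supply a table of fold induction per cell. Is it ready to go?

Homogenising does the adding up here. Any cells that fail to accumulate the factor would resemble the unlabelled reserve. And just as the bees' time combines how many enter with how long they stay, a band combines how many cells respond with how strongly. I expect no cancellation, but the table could understate the responders and overstate everyone else. A higher dose might even just recruit more cells, and replicates wouldn't tell me.

The plan needs an addition, because a driver can express GFP throughout this tissue while another protein appears in only about a quarter of the cells. That rests on one protein, so I need my own fraction. At each dose, I'll stain the factor at 72 hours, counterstain nuclei, and score each fly against uninduced controls. Where all cells shift together, the ratio B stands. Where only a fraction f moves, I'll list both f and 1 + (B − 1)/f.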